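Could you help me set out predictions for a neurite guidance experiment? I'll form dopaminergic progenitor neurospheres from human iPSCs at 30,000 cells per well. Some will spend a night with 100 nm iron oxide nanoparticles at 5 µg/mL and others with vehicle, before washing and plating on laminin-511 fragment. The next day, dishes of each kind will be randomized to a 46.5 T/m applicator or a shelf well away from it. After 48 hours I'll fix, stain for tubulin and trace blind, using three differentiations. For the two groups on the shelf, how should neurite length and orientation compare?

On the shelf, the only intended difference between the groups is the presence of particles, so the prediction depends on whether loading alone changes outgrowth.

The main concern is toxicity. Iron oxide can dissolve in lysosomes and release iron that promotes oxidative damage, to which dopaminergic cells are susceptible. To shorten neurites appreciably, it would have to kill or stress a substantial share of the cells at the sphere surface, where both uptake and outgrowth are concentrated. However, 5 µg/mL overnight is a low exposure, and trouble with ordinary coated particles generally arises at tens to hundreds of micrograms per millilitre. Free particles are washed away, and the internalized cores dissolve slowly relative to this three-day experiment, with ferritin buffering the released iron. Meaningful damage is therefore unlikely. Growth stimulation by iron is also unlikely to be large, since neural media normally supply it through transferrin.

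A second possibility is that loaded cells feel a residual force. Magnetic gradients fall steeply with distance from a compact applicator, so a shelf well away from it should experience a minute fraction of 46.5 T/m. The Earth's field is weak and essentially uniform across a dish, giving no useful pull. The laminin fragment provides an even adhesive surface with no common directional cue.

The two shelf groups should therefore have about the same neurite length, with a loaded-to-vehicle ratio near one and any difference within the variation among differentiations. Both should extend neurites radially from the spheres, with no preferred direction across dishes. Measured against a nominal magnet axis, the mean cosine of the growth angle should be near zero, with about half the outgrowth on each side. Any particle-dependent lengthening or alignment is expected only in the applicator.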